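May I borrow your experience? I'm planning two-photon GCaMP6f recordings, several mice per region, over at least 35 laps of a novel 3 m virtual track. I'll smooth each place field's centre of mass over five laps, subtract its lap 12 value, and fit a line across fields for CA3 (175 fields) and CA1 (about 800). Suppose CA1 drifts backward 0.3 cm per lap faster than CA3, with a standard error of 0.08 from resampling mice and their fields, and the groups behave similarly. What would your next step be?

Let's put the difference beside its uncertainty. We have 0.3 cm per lap with a standard error of 0.08, so we are nearly four standard errors from zero. A rough 95% interval is 0.14 to 0.46, somewhat wider with few mice. Over 30 laps, that amounts to about 9 cm of extra backward movement in CA1.

Could having only 175 CA3 fields produce this by chance? With similar scatter, the field-level error in CA3 would be about twice that in CA1. But a smaller sample makes a slope noisier without pushing it in either direction, and our resampling of mice and fields already includes that noise. We would need the true error to be almost double our estimate to lose the result, and similar behaviour across groups also makes running differences an unlikely explanation. Cutting CA1 down to 175 fields would mostly discard information.

Could the processing create the drift? Subtracting the lap 12 value shifts each trajectory vertically without changing its slope. Five-lap smoothing correlates neighbouring points, but it preserves a steady trend apart from small edge effects, and resampling whole fields carries that correlation into our error. Both regions get the same treatment.

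So we would accept that CA1 fields drift backward faster than CA3 fields on this novel track, by about 0.3 cm per lap. Our next step is to write that up with the interval, each region's own slope and the per-mouse values. To extend the finding, we could then record on a familiar track and ask whether the difference depends on novelty.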